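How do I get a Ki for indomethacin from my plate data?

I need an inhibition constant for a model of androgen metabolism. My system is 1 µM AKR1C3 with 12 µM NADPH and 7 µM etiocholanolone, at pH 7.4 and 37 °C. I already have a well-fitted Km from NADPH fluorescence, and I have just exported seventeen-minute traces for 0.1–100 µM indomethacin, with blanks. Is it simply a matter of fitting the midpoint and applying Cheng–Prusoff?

Your Ki can only be as good as the IC50, and these traces are unlikely to supply one. Etiocholanolone turns over slowly, and indomethacin both shrinks the slope and dims NADPH. Despite your good Km, blanks can fall faster than reactions, giving activities below zero or far above 100%. A separate NADPH calibration for each dose cannot change the sign of a net rate. More enzyme is little help either, since 1 µM already approaches a low-micromolar IC50.

Obtain the IC50 from the diol product instead.

1. Repeat your series in triplicate, with solvent-matched controls and enzyme-free blanks containing drug. Prewarm for three minutes before adding substrate.
2. Stop everything at about 1000 seconds with 200 µL cold acetonitrile, having confirmed linear product formation in a pilot.
3. Add methyltestosterone as internal standard and spin down the protein. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
4. Dry the extract and heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
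5. Run GC-MS on a nonpolar column, making sure the diol separates from the substrate. Calibrate product/internal-standard area ratios against authentic diol with 1/x weighting, requiring a signal-to-noise ratio of at least 10.
6. Verify that blanks lack product, calculate v = [product]/time, and fit 100 × v/v₀ = 100/[1 + ([I]/IC50)^h]. Here v₀ is the control rate and h the slope factor.

If inhibition is competitive, Ki = IC50/(1 + [S]/Km). Treat this as approximate, because your enzyme may bind an appreciable share of the drug. Km can differ between readouts, so preferably remeasure it by GC-MS, and state which you used.

Optical corrections beyond blank subtraction remain largely unexamined here. Recording fluorescence before stopping the new wells will show you how the two readouts compare.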